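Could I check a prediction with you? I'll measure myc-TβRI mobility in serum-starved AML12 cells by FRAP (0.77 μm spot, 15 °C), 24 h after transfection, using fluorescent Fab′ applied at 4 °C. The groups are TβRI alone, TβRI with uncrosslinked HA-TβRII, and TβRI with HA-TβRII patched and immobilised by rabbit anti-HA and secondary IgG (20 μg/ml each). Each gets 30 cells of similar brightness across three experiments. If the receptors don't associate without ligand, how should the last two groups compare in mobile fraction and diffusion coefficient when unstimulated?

I start with what crosslinking can do to the receptor being watched. If TβRI stayed bound to immobilised TβRII throughout a recording, its mobile fraction would fall. If it bound and released repeatedly, its apparent diffusion coefficient would fall. Without association, neither happens, so any difference would need another cause.

I wonder first whether the patches could obstruct or trap TβRI without binding it. To slow diffusion appreciably, they would need to cover roughly a tenth or more of the membrane, and trapping would require nearly continuous barriers. Even at a rough 100 to 500 receptors per μm², each occupying about 10 to 20 nm² at membrane level, I get only about 1% coverage or less. The antibodies are bulkier but sit mostly above the membrane, and patching leaves open routes between clusters. Any obstruction should be small beside the variation between cells.

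I also consider whether the secondary IgG could capture the fluorescent Fab′ and tether TβRI directly. That would require substantial recognition of the myc label, which is unlikely with the usual non-rabbit Fab′ and a species-specific anti-rabbit secondary. The monovalent Fab′ cannot cluster TβRI by itself.

So, if the receptors don't associate without ligand, I expect the crosslinked and uncrosslinked groups to have essentially the same mobile fraction and the same diffusion coefficient, both close to those of TβRI alone. HA-TβRII will be immobilised, while myc-TβRI continues to diffuse around it.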